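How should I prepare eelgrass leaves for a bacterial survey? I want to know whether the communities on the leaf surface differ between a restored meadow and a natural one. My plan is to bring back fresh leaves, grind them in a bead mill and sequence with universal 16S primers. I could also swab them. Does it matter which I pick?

Grinding is the usual choice, but it releases chloroplast DNA, which your primers will amplify at the expense of bacteria. Swabs damage host cells too. In frozen Palmaria stenogona and Saccharina japonica, both give a higher chloroplast share than washing. Whether the credit belongs to gentler handling or to the wash's debris spin, the procedure gives you both.

Washing recovers less DNA, though, and shows no clear chloroplast benefit over grinding in Ulva lactuca, so fresh eelgrass needs a pilot:

1. Grind three leaf samples and reserve three matching ones of 1.5–5 g.
2. Shake the reserved samples in phosphate-buffered saline with 1% BFR Peroxyvir biofilm remover for two hours at 25 °C and 180 rpm.
3. Remove debris at 300 × g for 15 minutes, then pellet the supernatant at 10,000 × g for 10 minutes at 4 °C.
4. Extract pellets, homogenates and a blank with GeneJET Genomic.
5. Check PCR undiluted, at 1:10 and at 1:100, then sequence.

If washing cuts the chloroplast share and leaves enough bacterial reads, use it for both meadows.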